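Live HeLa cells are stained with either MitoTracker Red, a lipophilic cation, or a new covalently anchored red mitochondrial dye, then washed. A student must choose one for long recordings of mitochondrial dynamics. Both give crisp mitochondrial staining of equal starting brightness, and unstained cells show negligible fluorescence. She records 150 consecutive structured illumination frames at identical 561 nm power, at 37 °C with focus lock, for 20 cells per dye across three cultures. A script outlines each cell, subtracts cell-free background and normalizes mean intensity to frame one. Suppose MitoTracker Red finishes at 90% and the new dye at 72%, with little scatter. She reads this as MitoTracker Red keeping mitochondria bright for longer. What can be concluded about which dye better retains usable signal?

Usable signal means mitochondria that stand out from their surroundings, so the issue is whether 90% and 72% measure that. Equal starting brightness and identical illumination make the comparison fair. Focus lock deals with drift, unstained cells exclude appreciable autofluorescence, and little scatter across three cultures makes chance an unlikely explanation.

The script, however, averages over the whole cell. That mean falls when dye bleaches or leaves the cell, but can remain almost unchanged when dye moves from mitochondria into cytoplasm. Subtracting cell-free background does not remove this intracellular haze.

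Such movement could affect the two dyes unequally. A lipophilic cation accumulates because of the mitochondrial membrane potential, and 150 structured illumination frames can cause enough photodamage to lower that potential. Some MitoTracker Red variants react with thiols, but any unreacted fraction remains free to escape. The covalently anchored dye should stay in place, with its decline mainly reflecting bleaching. Crisp initial staining establishes localization only before the exposure.

A MitoTracker cell could therefore retain 90% of its fluorescence while its mitochondria fade into a diffuse glow, and a cell with the new dye could retain 72% in sharply defined mitochondria. MitoTracker might instead stay put and really be better. The reported numbers fit both cases, which lead to opposite choices.

The existing recordings can separate them. For each dye, mitochondrial intensity above nearby cytoplasm should be followed from the first frame to the last, preferably in widefield images summed from the raw data, since reconstruction can suppress diffuse light.

As it stands, the result shows only that MitoTracker Red retains more whole-cell fluorescence. The choice of dye should rest on which retains more mitochondrial contrast in that reanalysis.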